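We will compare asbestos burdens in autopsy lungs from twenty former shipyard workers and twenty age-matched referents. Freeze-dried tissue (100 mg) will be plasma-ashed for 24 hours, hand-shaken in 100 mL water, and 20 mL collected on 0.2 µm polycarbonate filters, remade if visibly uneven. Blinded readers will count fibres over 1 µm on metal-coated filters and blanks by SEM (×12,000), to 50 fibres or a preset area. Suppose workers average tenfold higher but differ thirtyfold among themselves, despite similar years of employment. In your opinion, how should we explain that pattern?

The pattern is best explained by occupational exposure raising the workers' burdens, with large real differences in how much each inhaled and retained.

Years of employment are a poor measure of dose. Someone stripping lagging in a confined engine room could breathe orders of magnitude more fibre than someone working outdoors. Fibre type and time since exposure also matter, because amphiboles persist for decades while chrysotile clears much faster. Individual clearance and the lung region sampled add further variation.

I considered whether ashing, hand mixing and counting part of a filter could create the spread. Counting 50 fibres gives about 14% relative error. Suppose preparation raises that to roughly 30–40%. A thirtyfold range among twenty people implies a standard deviation of roughly 0.9 in natural logarithms, so such error would supply only about 10–20% of the variance. Removing it would still leave a range of around twentyfold or more. Preparation would have to produce severalfold errors routinely to explain the pattern, which is implausible with a fifth of the suspension filtered and uneven filters remade. Both groups also share the procedure and are read blind, so it would not create the tenfold difference.

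Report individual fibres per gram of dry tissue, compare the groups on a log scale with geometric means and confidence intervals, and relate the workers' burdens to trade and time since last exposure.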